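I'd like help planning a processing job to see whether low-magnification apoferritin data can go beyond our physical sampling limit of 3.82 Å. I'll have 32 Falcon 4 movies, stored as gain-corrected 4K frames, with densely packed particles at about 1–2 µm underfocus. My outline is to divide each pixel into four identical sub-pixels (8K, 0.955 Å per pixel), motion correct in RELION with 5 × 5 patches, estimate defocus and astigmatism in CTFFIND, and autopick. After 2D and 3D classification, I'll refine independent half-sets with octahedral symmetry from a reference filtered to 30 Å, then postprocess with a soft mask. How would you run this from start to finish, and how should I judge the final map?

Duplicating pixels adds no information, but signal beyond 3.82 Å is already present in aliased form. Drift and varied particle positions supply subpixel offsets that let alignment on a finer grid recover some of it. Your 32 crowded fields should yield roughly tens of thousands of particles, so with 24-fold symmetry a modest gain is realistic.

Split the frames first, import at 0.955 Å, and run dose-weighted patch correction without binning or further gain correction. Fit CTFs to about 4–5 Å, autopick, and classify binned particles. Re-extract unbinned in roughly 384–448 pixel boxes to retain delocalised signal, then refine as planned. Follow with CTF refinement, Bayesian polishing on the split movies, another refinement and postprocessing.

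Judge the map by mask-corrected FSC at 0.143, looking for a smooth passage through 3.82 Å and a phase-randomised curve near zero at high resolution. Process the same particles unsplit for comparison. Sharper side chains and agreement beyond 3.82 Å with an independent, rigidly fitted apoferritin model would confirm success.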